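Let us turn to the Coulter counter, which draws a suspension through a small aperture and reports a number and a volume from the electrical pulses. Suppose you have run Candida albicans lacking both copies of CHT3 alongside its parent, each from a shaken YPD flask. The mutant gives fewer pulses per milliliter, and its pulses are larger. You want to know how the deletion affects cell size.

Reporting fewer, bigger cells would confuse particles with cells. This mutant stays joined in YPD broth, and each cluster makes one pulse. With m cells per particle, the count falls about m-fold and the apparent volume rises about as much. Sonication may not break those connections.

Instead, change how you grow both strains, because the defect is conditional. Use Winge agar, containing 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). Grow them for 24 hours at 30°C, then restreak on fresh plates for 14 hours at the same temperature. Harvest directly into PBS, wash, and resuspend, without returning to broth.

This approach rests on little evidence, so inspect a few hundred particles per strain, with a broth-grown mutant as your clustered control. Divide cell bodies by particles to get m. If the mutant matches its parent, run the counter, and otherwise size individual cells under the microscope. Report the medium and growth phase, since the sizes belong to those conditions.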